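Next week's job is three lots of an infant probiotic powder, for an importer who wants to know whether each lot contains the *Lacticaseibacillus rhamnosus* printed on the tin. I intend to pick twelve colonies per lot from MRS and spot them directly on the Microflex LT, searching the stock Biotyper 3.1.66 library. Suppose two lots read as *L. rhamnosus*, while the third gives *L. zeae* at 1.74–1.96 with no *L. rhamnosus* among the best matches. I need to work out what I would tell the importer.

I would have no reason yet to fail the third lot. On this system, some *L. rhamnosus* from supplements comes out as *L. zeae* at 1.700–1.999, and its own species drops out of the best matches despite having many reference spectra. Similar protein profiles and uneven library coverage may contribute, but I don't need the cause to get the answer. Those colonies are probably *L. rhamnosus*, so that is the PCR to run first. A genus-only report would leave the importer's question open, and 16S sequencing would not dependably close it.

My bench steps will be these.

1. I restreak each of those isolates on MRS and grow it anaerobically at 37°C for 72 h.
2. I suspend colonies in 0.4 ml TE, then add 0.1 ml TE containing 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml).
3. After 1 h at 37°C, I pellet the cells and extract the DNA.
4. I set up 20 μl reactions with buffer, 0.5 μM primers PrI/RhaII, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA, following the MgCl₂ concentration and cycling published for the pair. Positive and negative controls go in the same run.
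5. I read the products on 1.2% agarose. These primers do not amplify *L. zeae*, so a band matching the positive control assigns the isolate to *L. rhamnosus*.
6. I confirm each positive with a second species-specific PCR.
7. For any isolate with no band, I check that its DNA amplifies, then test for *L. casei* and *L. paracasei*, remembering that it could really be *L. zeae*.

I expect all or nearly all of them to be positive. I'll allow an extra week for regrowth and the two PCRs, and on those confirmed bands I'll tell the importer that the third lot contains *L. rhamnosus* like the other two.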